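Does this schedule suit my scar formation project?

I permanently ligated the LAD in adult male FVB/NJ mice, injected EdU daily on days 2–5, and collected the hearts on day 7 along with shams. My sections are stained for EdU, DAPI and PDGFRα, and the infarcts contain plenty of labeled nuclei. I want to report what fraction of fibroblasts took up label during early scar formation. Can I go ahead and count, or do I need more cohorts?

**Best answer:** Go ahead and count. First-week injections cause trouble in this model when the cells of interest are cardiomyocytes. Their DNA synthesis appears to peak around days 12–15, long after early EdU doses have cleared, so an early schedule can miss nearly all of it.

You are measuring fibroblasts during early scar formation. Interstitial proliferation is strongest in the first week, which means your doses were given while the process you care about was under way.

Outline the infarct, border and remote regions, and calculate 100 × EdU-positive fibroblast nuclei / all fibroblast nuclei in each. Use thin optical sections to check that each nucleus belongs to a PDGFRα-positive cell, because a young infarct is also crowded with labeled leukocytes. Sample matching levels in every heart, code the slides before scoring, and compare ligated animals with shams using one value per region per mouse.

Describe the result as the fraction of fibroblasts carrying label on day 7 after dosing on days 2–5. That answers your question without a later cohort.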